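When does a negative test mean that nothing happened? Immunologists often screen T cell receptors by whether cells carrying them multiply on meeting a tumour. Yet T cells can kill without measurably dividing, possibly because division needs stimulation that the tumour does not supply. Useful receptors are therefore discarded.

Neuroscientists often recognise activated neurons by staining for c-fos. In mouse hunger neurons, an engineered Gs-coupled receptor can drive days of feeding without detectably raising this marker, for unknown reasons. In each case, the test waits for a response that the desired activity can occur without.

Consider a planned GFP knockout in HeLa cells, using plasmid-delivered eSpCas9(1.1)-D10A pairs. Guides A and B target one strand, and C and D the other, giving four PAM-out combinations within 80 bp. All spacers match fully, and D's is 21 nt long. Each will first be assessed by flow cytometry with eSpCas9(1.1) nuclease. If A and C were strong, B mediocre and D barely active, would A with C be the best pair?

Here, too, the test and the task differ. Nicking by the HNH domain is the desired activity, like killing or feeding. A double-strand break, like division or c-fos, is a response that need not accompany it, since it also takes RuvC cutting. The screen may therefore undervalue B and D, and A with D could be the winner.

Guides that cut poorly with a high-specificity nuclease, including those with extended or truncated spacers, can pair well with its D10A nickase. Whether this reflects the dispensability of RuvC or compensation by the partner is unsettled, and recovery is not guaranteed.

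The ranking must therefore come from all four pairs, transfected with the nickase in three independent replicates alongside non-targeting and single-guide controls. Measure transfection around day 3 and knockout around day 10, and calculate (knockout fraction − background) / transfected fraction. Reject D only if both its pairs are clearly outperformed.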